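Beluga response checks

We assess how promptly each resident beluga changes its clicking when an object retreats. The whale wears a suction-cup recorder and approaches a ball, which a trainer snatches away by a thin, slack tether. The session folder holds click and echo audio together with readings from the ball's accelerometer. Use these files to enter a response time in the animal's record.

Each tug first straightens the tether, then spins the ball, and finally carries it away. The accelerometer senses all three stages, but only the last appreciably changes the echo.

1. Display successive echo envelopes as range against time, because this shows the information reaching the whale.
2. Accept only sharp V-shaped traces, since gradual turns cannot be timed well.
3. Put zero at the V's tip. Sensor onset can precede it by a whole response time.
4. Measure that lead and check that echo strength and slope stay steady, because rigs differ and the whale's unawareness is inferred.
5. Log gravity-free root-mean-square acceleration for 500 ms from the first transient, since tug strength affects responses.
6. Enter the first 50 ms bin after zero in which the proportion of lengthening click intervals beats chance. Buzzes change anyway, so estimate chance from 1,000 random trial pairings, giving one buzz the other's start-to-zero delay.
7. If responses appear by zero, also time them from the first slope change, because the tip follows the first translation.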